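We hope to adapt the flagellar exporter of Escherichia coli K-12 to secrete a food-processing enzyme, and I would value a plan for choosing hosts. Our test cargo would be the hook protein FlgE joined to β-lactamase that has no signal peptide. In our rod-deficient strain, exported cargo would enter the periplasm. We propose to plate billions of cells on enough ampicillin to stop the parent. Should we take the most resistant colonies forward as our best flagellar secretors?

Rank them only after showing that their resistance needs the flagellar exporter. Ampicillin rewards any route into the periplasm.

In Salmonella lacking the rod, hook and export inhibitor Flk, selection with a FlgM–β-lactamase fusion yields secY mutants that stay resistant without flagellar export. How often a FlgE fusion in E. coli gives such escapes is unsettled. If it does, your top colony could be useless for flagellar secretion.

Save each candidate, delete the export-pore gene fliP in a copy, and plate the pair at the ampicillin concentration used for selection. Include the unselected parent as a sensitive control.

If the deletion still grows, drop that candidate. Sequencing secY and the DNA just upstream of the fusion will check for an altered Sec channel or a newly attached signal peptide.

If the deletion removes resistance, map and sequence the original mutation. Include the pore genes fliP, fliQ and fliR without presuming that the change lies there. Rank this second group, and test its best members with your enzyme.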